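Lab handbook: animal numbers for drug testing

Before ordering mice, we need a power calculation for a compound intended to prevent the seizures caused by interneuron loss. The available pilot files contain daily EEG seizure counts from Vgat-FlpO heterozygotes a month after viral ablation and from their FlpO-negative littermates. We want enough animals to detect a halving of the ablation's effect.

1. Do not take the effect size from these files. Operated carriers can seize without ablation, sometimes at similar rates. Evidence is limited, so measure this in our colony.

2. Randomize identically operated carriers to delayed ablation or control treatment, which holds genotype constant.

3. After two weeks of recovery, record a baseline week and four treatment weeks of continuous video-EEG to capture each animal's change.

4. Subtract the controls' mean change from the ablated group's for the intended testing week. Power for half that difference, because only this excess reflects ablation.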